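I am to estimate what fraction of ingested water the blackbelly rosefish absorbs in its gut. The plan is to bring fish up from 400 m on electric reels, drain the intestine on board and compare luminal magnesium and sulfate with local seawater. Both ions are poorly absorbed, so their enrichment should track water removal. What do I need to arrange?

The arithmetic is simple: fraction absorbed ≈ 1 − (seawater concentration / luminal concentration). My real problem is the denominator. Anterior fluid from just-landed rosefish has less Mg²⁺ than fluid from recovered fish, and more than triple the Na⁺, so it will yield lower apparent absorption. The leading explanation, still unconfirmed, is seawater taken in during capture. That would dilute sulfate too, so agreement between my markers wouldn't reassure me.

I therefore need live fish, weeks of tank space at 6°C and daily water changes. I'll sample at intervals and calculate from the plateau. That gives a resting estimate, which may or may not describe fish feeding at depth.

I also need a capture check. I'll put recovered, equally fasted fish in seawater with a non-absorbed tracer, leave some resting, and sample others straight after a tow with the ascent's timing and warming. If towing adds tracer and Na⁺ while lowering Mg²⁺, recovered values become my baseline. If nothing shifts, I'll report both estimates and call neither wild. I'll book the chilled tanks first.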